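A control that does some of the treatment's work makes the treatment look weak. In rats, a thread tied around the eye raises its pressure to model glaucoma. A sham thread, merely lying flat, can also raise pressure weeks later, probably by tightening, so the damage attributed to treatment shrinks.

In yeast, L-serine prolongs survival, and its mirror image seems an ideal control because it cannot replace the nutrient. At high doses it too prolongs survival, and nobody knows why. Either baseline has already travelled toward the expected result.

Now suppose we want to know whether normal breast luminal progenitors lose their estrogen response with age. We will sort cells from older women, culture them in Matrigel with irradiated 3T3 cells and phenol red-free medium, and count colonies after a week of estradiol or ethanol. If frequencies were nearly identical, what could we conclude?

Notice that our reference cultures receive biological support, and support can use up the room for a response. The fibroblasts are our sham thread, and we might blame age for their doing.

Fibroblasts can nearly double progenitor frequency unaided, probably masking estradiol, whose gain can be about 13% with them against twofold without. This isn't found everywhere, so measure input frequency and see whether ethanol cultures exceed it. Then compare older and younger donors without feeders, at 50,000 progenitors per 50 µL gel, confirming that they persist as expected. Assay PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps after seven days of treatment. PGR induction is usual, but never call a donor unresponsive on unchanged PGR and TFF1 alone.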